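Fly larvae crawl out of yeast paste laced with *Erwinia* when the paste sits on nutrient agar. On plain agar they stay. The bacteria probably need fresh nutrients to make their repellent, and yeast alone won't do. I would have called the larvae indifferent and never questioned the plate.

I also read that red light raises a nitric oxide signal in retinal pigment cells if their buffer contains pyruvate, but has no detectable effect in fuel-free buffer, possibly because respiration lacks input. Both times, living cells seem unable to do something when the surroundings may simply not supply the means.

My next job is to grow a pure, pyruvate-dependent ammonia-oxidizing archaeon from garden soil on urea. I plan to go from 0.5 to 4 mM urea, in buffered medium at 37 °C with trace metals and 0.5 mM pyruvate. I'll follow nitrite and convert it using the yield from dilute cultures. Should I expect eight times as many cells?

I'm assuming that a background medium will support whatever I ask of it, as with that agar and buffer. Mine isn't stripped down, but eightfold demand could have the same effect. I suspect I'll get less than eight times the cells and be tempted to decide that this isolate can't grow densely.

Those examples wouldn't tell me that my readout could hide the loss. That comes from *Nitrososphaera viennensis*, which can go on producing nitrite after its numbers level off, probably because the pyruvate that mops up its peroxide is spent. Its recipe calls for at least one pyruvate per two ammonium. Each urea releases two ammonia molecules, so my 8 mM total suggests 4 mM pyruvate. I'll run that beside 0.5 mM and count both through to the end. If my suspicion holds, cells should keep pace with nitrite for longer in the richer bottles.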